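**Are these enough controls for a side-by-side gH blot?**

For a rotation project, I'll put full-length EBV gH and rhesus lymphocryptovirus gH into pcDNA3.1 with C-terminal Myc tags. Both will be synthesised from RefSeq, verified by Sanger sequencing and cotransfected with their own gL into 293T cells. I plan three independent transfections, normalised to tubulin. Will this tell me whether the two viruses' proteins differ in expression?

**Best answer**

Your controls leave out the choice of rhesus sequence. Its RefSeq genome, NC_006146.1, disagrees with PX501811, an infectious BAC clone of the same LCL 8664 strain. Around gH codon 614, RefSeq is three base pairs longer and encodes five different residues where the clone has four. Expression of the RefSeq form from mammalian plasmids is reported to be severely impaired. You could get a faint band in all three replicates, with perfect Sanger reads, and wrongly attribute it to the species.

Translate your design and line it up with PX501811 gH, looking at the residues around 614 instead of the identity score. If you haven't ordered, switch to PX501811 now. If the RefSeq gene is already on its way, try replacing just that segment, which is the probable though unconfirmed cause. Run the original alongside, keeping pcDNA3.1, Myc and the gL dose the same.

The switch won't necessarily bring the band level with EBV gH. Measure that ratio using the PX501811 version, and give the accession when you report it.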